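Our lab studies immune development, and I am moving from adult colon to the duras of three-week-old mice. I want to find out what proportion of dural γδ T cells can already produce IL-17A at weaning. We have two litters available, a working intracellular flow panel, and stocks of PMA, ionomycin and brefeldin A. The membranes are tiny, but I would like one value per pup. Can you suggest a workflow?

The standard workflow digests tissue and stimulates the released cells, but with dura this is reported to cost a substantial amount of viability. A weanling offers few cells to lose, and uneven death could distort the IL-17A percentage. Keep that workflow for colon, and stimulate your duras before you digest them.

Submerge each freshly peeled, unbroken membrane in RPMI supplemented with 10% serum and 10 mM HEPES. Add PMA to 20 ng/mL, ionomycin to 1 µg/mL and brefeldin A as its supplier directs. Allow four hours in a 37°C CO₂ incubator. Follow with half an hour at 37°C in 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Pipette the tissue apart, pass it through a 70 µm mesh, wash twice and run your panel with a viability dye.

Nobody should treat this as proven for weanling γδ cells, since it stems from one group's unquantified experience. Spend a few littermates on testing the two orders, judging by viability, absolute live γδ counts and IL-17A above a brefeldin-only control.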